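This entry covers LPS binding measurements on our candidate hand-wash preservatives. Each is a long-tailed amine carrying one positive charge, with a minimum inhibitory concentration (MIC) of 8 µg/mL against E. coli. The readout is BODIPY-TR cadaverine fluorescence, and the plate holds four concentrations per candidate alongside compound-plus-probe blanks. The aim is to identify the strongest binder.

1. Use 1, 2, 4 and 8 µg/mL. Displacement can be substantial at a quarter of the MIC, while fluorescence can fall from twice the MIC, probably through quenching in mixed amine–LPS micelles.
2. Pilot one candidate up to 32 µg/mL with LPS present, because this window rests on little evidence and LPS-free blanks can miss the fall. Shift lower if it peaks early.
3. Report declining points but do not fit them, since they can understate binding.
4. Rank at equal molarity on the rising portions, because a peak does not establish saturation.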